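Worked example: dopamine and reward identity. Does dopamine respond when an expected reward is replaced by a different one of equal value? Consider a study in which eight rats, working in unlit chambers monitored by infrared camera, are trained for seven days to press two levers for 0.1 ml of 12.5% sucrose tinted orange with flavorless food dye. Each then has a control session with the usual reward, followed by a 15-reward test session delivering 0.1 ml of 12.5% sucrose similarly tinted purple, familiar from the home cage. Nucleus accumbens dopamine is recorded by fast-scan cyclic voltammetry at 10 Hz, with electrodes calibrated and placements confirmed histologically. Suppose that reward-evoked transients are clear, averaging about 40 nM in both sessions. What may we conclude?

Let's write down what the rat receives in each session. In the control it gets 0.1 ml of 12.5% sucrose, and in the test it gets 0.1 ml of 12.5% sucrose. We have certainly matched value. But for dopamine to signal an unexpected identity, the animal has to detect that something has changed, so we need a sense through which that information could arrive.

The dyes are flavorless, and sweetness, volume and texture are the same. That leaves color, and the chambers are unlit. Rats have limited color vision even in good light, and the camera's infrared illumination gives them no useful way to tell orange from purple. Could the dyes have a faint odor? Possibly, but it would have to be noticeable and learned as part of the expected reward, and nothing here suggests that. Home-cage familiarity with the purple solution reduces novelty without making it distinguishable in the dark.

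Now we can compare predictions. If dopamine tracks only value, we expect about 40 nM in both sessions. If dopamine also responds strongly to identity changes, but the rat perceives no change, we again expect about 40 nM in both. The problem is thus large enough to remove the whole manipulation. Clear transients, calibration and histology tell us that the recording works, but cannot tell us that an expectation was violated.

We may conclude only that sucrose evoked similar dopamine responses with either dye. We cannot conclude that dopamine is insensitive to reward identity, because the rats very probably experienced the same reward throughout. To test that question, we should use familiar rewards with distinct flavors, establish that they are about equally preferred, and show that the rats discriminate them in these chambers, for example through selective satiety. We would then look particularly at the first few swapped rewards, when any surprise should be greatest.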